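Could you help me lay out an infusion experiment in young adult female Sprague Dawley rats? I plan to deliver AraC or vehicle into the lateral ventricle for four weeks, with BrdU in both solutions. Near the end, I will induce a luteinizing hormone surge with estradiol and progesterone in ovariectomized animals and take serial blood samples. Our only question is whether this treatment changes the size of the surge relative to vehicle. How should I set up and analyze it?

Your design suits your question. Ventricular delivery causes trouble when someone wants to count new cells in a lateral region or learn what they do. The BrdU labels few cells there, and the AraC leaves medial amygdala counts about unchanged. You are asking only whether the infusion changes a hormone response, and that comparison with vehicle holds whichever regions the drug reaches.

1. Assign the rats randomly to the two groups, balancing age and body weight. Base group sizes on the variability of your surge measurements and the smallest change you care about.
2. Fill control pumps with 4.5 µg/µL BrdU in artificial cerebrospinal fluid. Fill treatment pumps with the same solution plus 33 µg/µL AraC, so that AraC is the only difference.
3. Infuse into the lateral ventricle at 0.11 µL/h for 28 days. Keep surgery and handling alike, and monitor weight and general health in both groups.
4. Give all animals the same ovariectomy and steroid schedule. Collect blood at matching times relative to the light cycle, since the surge depends on time of day.
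5. Assay coded samples, spreading both groups across plates. Choose your main measure beforehand, such as the area under each rat's hormone curve.
6. At tissue collection, verify cannula placement and pump delivery, applying exclusion rules that you set in advance.
7. Compare the groups with the rat as the experimental unit, and report the difference with its confidence interval.

Describe any difference as an effect of ventricular AraC on the surge. The treatment affects several nuclei together, so the result will not single out one of them. Your question does not require that, so run the two-group infusion as planned.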